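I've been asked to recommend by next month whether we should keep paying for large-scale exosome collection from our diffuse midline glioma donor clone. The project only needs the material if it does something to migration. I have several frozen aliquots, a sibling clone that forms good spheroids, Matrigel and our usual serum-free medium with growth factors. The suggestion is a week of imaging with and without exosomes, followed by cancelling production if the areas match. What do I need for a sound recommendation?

Matching areas wouldn't justify cancelling. In spheroids of this tumour, sibling exosomes leave untreated migration without detectable change, yet partly bring it back once GW4869 has slowed it. That drug reduces exosome release. With only the two suggested groups, I could end production of an active preparation.

So my first job is to settle the inhibitor dose. I'll start at 10 µM and check that vesicle release falls while the recipients stay viable. I shouldn't expect release to stop altogether, or to fall equally in every run.

Then I need four groups going at once: DMSO alone, DMSO with donor exosomes, GW4869 alone and GW4869 with donor exosomes. Both exosome groups get 10 µg of protein per mL, added again every one to two days, so I'd better count the aliquots now. The inhibitor stays in for the whole experiment.

I'll take starting pictures, image each day, and express every spheroid's migrated area relative to its own initial area. The drug-only group should be lagging by the second or third day. I'll repeat the plate independently before making a budget decision.

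The number that matters most is drug plus exosomes minus drug alone. I'll put the equivalent DMSO difference next to it. It would be easy to see the rescued group still trailing the vehicle group and write it off, but partial recovery is exactly what I should expect.

How would I word a positive result? Perhaps the recipients' own exosomes normally saturate the response. Or perhaps the drug disturbs lipid metabolism more widely and something in the preparation compensates. Either way, I can write "supports migration in inhibited cells", without claiming that exosomes drive it in untreated ones.

If repeated plates show no gain in either background despite a working, non-toxic inhibitor, I'll recommend stopping. If there is a reproducible gain, I'll recommend that collection continue.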